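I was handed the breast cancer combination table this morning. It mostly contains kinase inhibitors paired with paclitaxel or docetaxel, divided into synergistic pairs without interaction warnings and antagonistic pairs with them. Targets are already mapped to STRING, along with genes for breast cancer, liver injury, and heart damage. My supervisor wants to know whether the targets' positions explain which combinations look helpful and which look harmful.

I mustn't equate short paths with danger. The synergistic pairs will probably show smaller separation from toxicity genes and breast cancer genes alike. I need to ask which genes their targets preferentially reach. I'll seed a random walk with each pair's pooled targets, restart half the time, and run preranked enrichment on the non-seed genes above the probability curve's elbow. I expect cancer enrichment to be higher in synergistic pairs and liver enrichment higher in flagged ones. Heart damage, like neurotoxicity, may remain reversed, so I won't base safety claims on it.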